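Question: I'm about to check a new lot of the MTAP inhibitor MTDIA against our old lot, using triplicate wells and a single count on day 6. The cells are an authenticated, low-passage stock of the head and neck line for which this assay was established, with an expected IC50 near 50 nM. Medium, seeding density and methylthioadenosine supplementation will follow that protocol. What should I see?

Best answer: One reading on an inherited schedule can miss a slow response. Bacillus subtilis, for instance, reacts to one energy stressor in minutes and another in hours, so the first timetable fails for the second. Likewise, some prostate lines show no response to MTAP inhibition at six days but have nanomolar IC50s by day 12, possibly after compensating by raising MTAP. Excluding an unfamiliar line takes about twelve days with added methylthioadenosine.

For that trap to operate, your cells must be slower than those that set the deadline. Yours are the very line that set it, with the same inhibitor and conditions. Expect an IC50 in the tens of nanomolar from both lots if both are good. Run them side by side, count on day 6 as planned, and accept the new lot if the curves agree within your normal assay variation.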